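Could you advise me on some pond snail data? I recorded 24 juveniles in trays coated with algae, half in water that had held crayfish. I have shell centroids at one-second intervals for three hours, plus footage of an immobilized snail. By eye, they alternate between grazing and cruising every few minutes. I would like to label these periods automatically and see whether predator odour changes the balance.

Fit a hidden Markov model with Student's t emissions, keeping one covariance for both states and holding the switching rate fixed. Shell wobbles and ripples will produce occasional extreme frames. The usual Gaussian version can treat each as decisive, chopping grazing into fragments despite log transformation.

Your inputs should be speed, acceleration and a reversal indicator, since heading is unreliable in a grazing snail. Mark reversals where v₁·v₂ is negative. Acceleration is |v₂−v₁|/Δt, with a plus sign at reversals, and its coupling to speed helps reveal dwelling. Divide both continuous inputs by their immobilized-snail noise and take asinh.

Give the t density five degrees of freedom and a scale matrix of 0.6 times the covariance, then multiply by each state's Bernoulli reversal term. Set switching to 1/86,400 per frame. Starting from two slightly different speeds, repeat forward-backward and weighted-moment updates until stable, then free the covariances and rates for one pass.

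Confirm that scrambling frame order largely eliminates switches, and report sensitivity to the penalty. Compare treatments under common states, but fit individuals too, since odour might simply slow cruising.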